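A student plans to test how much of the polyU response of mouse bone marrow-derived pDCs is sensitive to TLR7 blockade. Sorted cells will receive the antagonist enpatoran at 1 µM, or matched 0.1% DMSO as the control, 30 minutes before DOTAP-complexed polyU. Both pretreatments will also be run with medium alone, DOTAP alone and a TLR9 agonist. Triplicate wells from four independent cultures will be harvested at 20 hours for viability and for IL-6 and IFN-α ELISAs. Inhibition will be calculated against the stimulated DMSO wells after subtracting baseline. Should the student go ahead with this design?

Enpatoran inhibits TLR7, including the mouse receptor, at concentrations well below 1 µM, so the dose should provide substantial blockade. Could the cells deplete it? A 200 µL well holds 200 pmol, or about two billion molecules per cell at 50,000 cells. That vastly exceeds receptor numbers. Thirty minutes is reasonable for a permeable small molecule to reach endosomes, and with no washout planned, it remains available as polyU arrives.

What about the solvent? At 0.1%, DMSO is about 14 mM, far above the drug concentration but ordinarily well tolerated. It could shift cytokine output somewhat, yet both arms contain the same amount, and a proportional effect cancels in the inhibition ratio. A solvent-free arm would measure something the student has not set out to ask.

Could lost cytokine be mistaken for specific blockade? Sorted pDCs are fragile over 20 hours, and DOTAP can add toxicity or background activation. Viability measurements and DOTAP-only wells under both pretreatments address those risks and supply the appropriate baselines. General interference with endosomal signalling or secretion should show up in the TLR9 wells, since that receptor shares the compartment and much of the downstream machinery.

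Will the response be large beside its background? Unstimulated pDCs release very little IFN-α, whereas complexed polyU normally induces amounts well above ELISA detection limits. IL-6 may be weaker, but 20 hours allows both to accumulate. Baseline subtraction should therefore leave a usable denominator. Enpatoran also inhibits human TLR8, but mouse TLR8 is not a substantial polyU sensor in these cells. Any residual response can simply be described as insensitive to this treatment, which fits the stated aim.

Are cells limiting? Two pretreatments, four stimulation conditions and triplicates make 24 wells, or about 1.2 million pDCs per culture at that density. This is feasible from bone marrow cultures, and four independent preparations should resolve a large inhibition despite differences in absolute output.

The existing controls cover the plausible alternative explanations, and the student should go ahead with the design as written.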